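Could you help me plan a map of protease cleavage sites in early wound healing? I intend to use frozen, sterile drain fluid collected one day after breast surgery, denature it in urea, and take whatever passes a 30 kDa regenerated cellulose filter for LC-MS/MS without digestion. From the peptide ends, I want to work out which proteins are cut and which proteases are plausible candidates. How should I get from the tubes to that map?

The customary urea-only filtration gives fewer peptide and protein identifications from acute wound fluid than filtration with an additive, so your map would lack sites before the analysis began.

Combine 100 µL of fluid with 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, including RapiGest at 0.05% of the final mixture. After 30 minutes at room temperature, spin through a rinsed filter at 14,000 g for 30 minutes. Wash with 100 µL of extraction buffer, pool, acidify and desalt on StageTips. Prepare replicates, and search the spectra without enzyme specificity.

Whether all the extra peptides exist before preparation is unsettled, which matters when you are interpreting their ends. Split one fluid between urea alone, urea with RapiGest, and urea with RapiGest after treatment with broad protease inhibitors. Load equal volumes on a silver-stained Tricine gel beside an inhibitor-only blank. Enrichment that survives inhibition favours improved extraction over new cutting.

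If it survives, build the map from the RapiGest filtrates. If it fades, prepare the mapping samples with inhibitors as well.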